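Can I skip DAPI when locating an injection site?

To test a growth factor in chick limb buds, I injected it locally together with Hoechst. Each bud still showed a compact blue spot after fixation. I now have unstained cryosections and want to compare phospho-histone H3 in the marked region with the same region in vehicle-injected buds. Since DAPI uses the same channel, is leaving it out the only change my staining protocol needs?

Best answer: Dropping DAPI, perhaps with a quick snapshot in PBS, is the natural first move. Neither protects your spot, because Hoechst itself can spread across all nuclei once a section is wet. Let the slides warm in a closed desiccant box and dry in the dark. Record the spot and bud outline with no buffer or coverslip. Stain afterward, match the images by anatomical landmarks, and count mitoses inside the boundary drawn on the dry image. The evidence comes from informal observations in tumor slices, so check by wetting and rephotographing a spare section.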